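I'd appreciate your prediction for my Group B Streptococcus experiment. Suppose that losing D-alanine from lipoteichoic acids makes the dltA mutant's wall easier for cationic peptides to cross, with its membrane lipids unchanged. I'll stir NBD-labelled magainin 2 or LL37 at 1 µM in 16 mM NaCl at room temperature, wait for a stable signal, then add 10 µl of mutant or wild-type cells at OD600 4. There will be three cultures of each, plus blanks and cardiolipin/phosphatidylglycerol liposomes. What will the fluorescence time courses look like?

Let's start with what NBD reports. It is dim in water and brightens in a nonpolar environment, so we mainly see peptide reaching the membrane, while peptide held in the hydrated wall should contribute much less. With the lipids unchanged, brightness per inserted peptide should be similar in both strains.

What else differs between them? Losing D-alanine makes the wall more negative, and 16 mM NaCl screens that charge weakly. We could imagine the mutant trapping peptide on its teichoic acids, either holding it away from the membrane or giving some signal from the wall itself. To reverse our prediction, trapping would have to outweigh the easier passage we have assumed. Electrostatic binding is reversible, and the membrane offers both negative charge and hydrophobic insertion, so reversal seems unlikely. Extra wall binding could contribute to the gap, though, so we shouldn't convert it directly into a permeability ratio.

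We also assume that equal OD means equal membrane area and equal scatter. Changes in chaining or clumping could upset that, but probably modestly, and the same error would affect both peptides. Cell-only blanks will reveal the scattering step. Finally, LL37 can self-associate, which alters its starting fluorescence. That baseline is shared between strains, but it doesn't cancel between peptides, so we compare strains within each peptide.

We should therefore see a flat baseline, then a rise on adding cells that gradually levels off. For both magainin 2 and LL37, the mutant should rise faster and reach a higher signal over the recording, while wild type gives a slower, smaller increase. The curves could approach each other eventually if the wall only delays access. Buffer additions should leave the signal nearly flat, and the liposomes, having no wall, should give a rapid, strong rise, with a height that depends on how much lipid we add.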